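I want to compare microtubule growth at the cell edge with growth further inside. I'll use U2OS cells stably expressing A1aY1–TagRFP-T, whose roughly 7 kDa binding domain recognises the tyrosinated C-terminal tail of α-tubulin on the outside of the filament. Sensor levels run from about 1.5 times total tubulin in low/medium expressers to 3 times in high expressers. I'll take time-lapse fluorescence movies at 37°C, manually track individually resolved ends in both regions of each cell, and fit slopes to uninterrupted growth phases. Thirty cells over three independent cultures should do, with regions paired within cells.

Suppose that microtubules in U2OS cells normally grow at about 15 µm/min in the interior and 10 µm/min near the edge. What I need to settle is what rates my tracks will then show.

If these tracks gave a wrong answer, the likeliest hidden step would be labelling itself. Pairing regions within cells cannot reveal a shift shared by both, and with sensor in excess, much of the soluble tyrosinated tubulin could be bound even in your dimmer cells.

Binding need not mean sequestration, though. The sensor grips a flexible, outward-facing tail, away from the contacts that build the lattice, so bound dimers should still assemble. Including the fluorescent protein, it adds about 35 kDa to a 100 kDa dimer, slowing diffusion by roughly 10% and growth probably by less. It could also compete with tail-binding proteins such as CLIP-170, but that should affect rescue more than the slope of uninterrupted growth. Erasing your contrast would require selectively slowing the interior by a third, which is unlikely.

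Unbound sensor will also raise the background, especially in the thicker interior. Newly added tubulin is largely tyrosinated, however, so growing ends should be labelled. Haze will mainly cost you usable tracks, since position errors of a few tenths of a micrometre are small against several micrometres of growth.

Expect about 15 µm/min in the interior and 10 µm/min near the edge, a paired difference of roughly 5 µm/min.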